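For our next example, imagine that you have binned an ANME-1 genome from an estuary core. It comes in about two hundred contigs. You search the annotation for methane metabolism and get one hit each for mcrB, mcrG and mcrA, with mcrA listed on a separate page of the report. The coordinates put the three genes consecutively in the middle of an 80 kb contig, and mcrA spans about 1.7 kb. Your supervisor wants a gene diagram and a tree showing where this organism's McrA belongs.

Look at those coordinates: a full-length mcrA sits right after mcrG, with tens of kilobases on either side. That tells you the operon assembled in one piece, however the report happens to be sorted.

When would you hesitate with ANME-1? You would hesitate if the only annotated mcrA were about 1.4 kb and physically apart from mcrBG. Some of these genomes have a truncated second copy between XerC/XerD-type integrases, and the operon copy can shrink to an uncalled scrap at the end of a contig. You would then examine the short gene's neighbors and search the raw DNA after mcrG before counting anything. But our gene is the expected length, in the expected place, and far from any break. There is no missing operon copy to hunt for, so we carry on normally.

First, do the quality check you would do for any important contig. See that its read depth resembles the rest of the bin and that its other genes look like ANME-1.

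Second, draw the three genes to scale from their coordinates, with arrows for direction and a few neighbors on each side. Label the cluster mcrBGA.

Third, take the predicted McrA and align it with full-length references from ANME-1 and other methane-cycling archaea, including a suitable outgroup. Look over the alignment and trim the poorly aligned columns.

Fourth, select a substitution model and build a maximum-likelihood tree with bootstrap support. Read off the placement, remembering that it describes the history of this one protein.

Finally, write the caption. Say that one full-length mcrA was recovered within an intact mcrBGA cluster. We use the word "recovered" for any draft genome, because some DNA is always liable to be missing. Then hand your supervisor the two figures.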